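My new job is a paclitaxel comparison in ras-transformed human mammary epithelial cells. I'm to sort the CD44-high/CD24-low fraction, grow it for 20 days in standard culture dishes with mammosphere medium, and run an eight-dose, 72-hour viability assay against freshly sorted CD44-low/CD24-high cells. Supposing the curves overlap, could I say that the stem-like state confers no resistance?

One arm's identity will be fresh, and the other's will be 20 days old. A sort only describes cells on the day, and dividing cells can rebuild the diversity that was removed. Even a medium that enriches them elsewhere may allow this, since enrichment can simply mean that the others died.

So my "stem-like" dishes might partly consist of the very cells I'm comparing them with. That would pull the curves together, and I could dismiss real resistance.

When these cells are attached, mammosphere medium can let epithelial CD44-low/CD24-high progeny appear within two weeks. Nor could I count on growing the non-stem arm in it, as that fraction can die out. Both can keep their phenotypes for about a month attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, so I'll expand them side by side in that. As the mechanism is unknown and not every lab sees this, I'll measure CD44 and CD24 against parental cells weekly, and interpret overlapping curves only if the fractions are still distinct at dosing.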